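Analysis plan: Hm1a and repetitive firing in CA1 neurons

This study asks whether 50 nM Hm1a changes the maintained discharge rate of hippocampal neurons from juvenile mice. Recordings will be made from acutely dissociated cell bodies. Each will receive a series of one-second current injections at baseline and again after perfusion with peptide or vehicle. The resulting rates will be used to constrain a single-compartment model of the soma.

We will calculate each cell's change in firing rate at every current amplitude and compare peptide with vehicle, accounting for cells from the same animal. In intact slices, such rates can overlook an activator, probably because injection bypasses dendritic amplification of synaptic input. There, a constant synaptic stimulus initially giving about 50% firing is the better detector. Dissociated cell bodies have no synaptic drive or dendritic tree to bypass, and somatic rate is the quantity our model needs. The standard frequency–current analysis therefore applies, with conclusions confined to somatic firing.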